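In long, enzyme-free bicone interfacial shear measurements with negatively charged, hydrophobized silica nanoparticles in initially dried octanol over buffer, the interface clouds after about a day and the storage modulus is still rising after two. Reading that rise as adsorption risks reporting sediment as an interfacial film.

Water in octanol promotes settling of these particles. The likely explanation for the rise is that the oil takes up water and particles collect just above the interface, where the bicone senses them. Slow adsorption or gelation could also contribute, so treat readings as ambiguous once deposition begins.

Positively charged silica lowers the interfacial tension and reaches a modulus plateau in about half a day at neutral pH, but it too clouds the interface after about two days. The negative particles barely change the tension over half an hour in buffer-saturated octanol, though that does not exclude sparse or slower adsorption. One way to check adsorption independently is to measure pendant drop tension against a particle-free blank, with positive particles at neutral pH as a control.

For hydrophobized silica of either charge in octanol over buffer, expect settling and find out when it starts. Run the same check for other dense particles in an upper oil phase that absorbs water. Stand your dispersion in dry oil, saturated oil and dry oil over buffer for the full measurement time, tracking haze, deposit and supernatant concentration. Match the cell's material and oil depth, because plastic tubes can miss settling that occurs in other vessels. About a fifth of the silica can leave the bulk within a day. For 0.5 wt% of 30 nm silica in 10 mm of oil, that supplies up to about 200 monolayers.

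If your particles stay dispersed in all three conditions, presaturate the liquids and interpret the modulus as usual. Still judge emulsifiers by emulsifying, since with vigorous mixing the same negative silica stabilizes lipase-containing water-in-octanol emulsions for weeks.

If your particles settle, try the most stable condition first. Starting with octanol dried to 0.03–0.06 wt% water is one option, although the rise occurs even then. Presaturation may make matters worse by exposing the particles to water from the start, but its effect on the modulus is not established. Whichever oil you use, time the onset of settling by concentration loss as well as haze, finish amplitude sweeps before that point, and attribute the modulus to a particle film only with independent evidence of adsorption.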